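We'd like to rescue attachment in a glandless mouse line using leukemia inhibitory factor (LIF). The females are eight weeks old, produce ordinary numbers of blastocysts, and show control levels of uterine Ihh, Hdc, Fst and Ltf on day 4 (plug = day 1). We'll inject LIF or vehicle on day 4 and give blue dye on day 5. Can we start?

Borrowing a normal timetable for a mutant can disguise delay as failure. Prion-infected brain slices from ordinary mice, for example, seem undamaged at an endpoint chosen for faster-degenerating ones.

That error requires something to be running late. In uteri with blunted progesterone signaling, priming lags, so LIF can fail on day 4 and succeed on day 5, and induced diapause is used to test whether further priming repairs decidualization.

Your markers show a progesterone response that is on time. For glandless mice like these, day 4 is the receptive day and the right one for replacing LIF. Go ahead with both groups, and count blue bands the following morning.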